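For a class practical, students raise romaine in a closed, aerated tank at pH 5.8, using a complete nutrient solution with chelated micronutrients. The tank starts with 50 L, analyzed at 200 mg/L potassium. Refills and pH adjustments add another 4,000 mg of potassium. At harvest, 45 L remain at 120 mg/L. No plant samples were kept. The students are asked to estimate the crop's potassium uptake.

Subtract the potassium left in the tank from the total supplied, and report the difference as estimated uptake.

Question 1: What does that calculation give?

Answer: The input is 50 L × 200 mg/L + 4,000 mg, or 14,000 mg. The remainder is 45 L × 120 mg/L, or 5,400 mg. The crop therefore took up about 8,600 mg.

Question 2: When would the same subtraction mislead, and does that apply here?

Answer: It can mislead for manganese. From none to over half of the manganese leaving a solution may fail to appear in the plants, even with chelation and controlled pH, so depletion gives only an upper bound for that element. These students measured potassium. Like most nutrients, it normally balances to within about 10%, so its depletion is a reasonable measure of uptake.

Question 3: Must the class grow another crop to obtain tissue samples?

Answer: No. They analyzed the starting solution, counted the additions, and measured the final volume and concentration. Those records are enough to report roughly 8.6 g of potassium.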